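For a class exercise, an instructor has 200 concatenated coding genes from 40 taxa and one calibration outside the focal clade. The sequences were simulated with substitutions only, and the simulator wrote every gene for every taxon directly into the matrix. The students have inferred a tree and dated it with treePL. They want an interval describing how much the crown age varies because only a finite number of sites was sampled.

Branch depths are estimated from alignment columns, and crown age ≈ calibration age × crown depth / calibrated node depth. With real reads, assembly, alignment and filtering can shift that ratio, which calls for dating alternative matrices. Here the simulator supplied the true, complete alignment, so those choices never arose. Variation from finite sites is what ordinary bootstrapping estimates. Therefore, cross-validate smoothing, resample columns, refit branch lengths and date each replicate. Report the 2.5th and 97.5th percentiles, conditional on the calibration and models.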